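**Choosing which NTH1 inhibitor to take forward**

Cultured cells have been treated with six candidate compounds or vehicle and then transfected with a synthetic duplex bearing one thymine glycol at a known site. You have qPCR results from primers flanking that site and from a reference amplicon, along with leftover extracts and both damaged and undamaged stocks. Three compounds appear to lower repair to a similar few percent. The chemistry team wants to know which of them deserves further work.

Reassay the extracts using non-proofreading Taq and a primer that covers the thymine glycol and ends one nucleotide past it. For a lesion at template position n, put an A opposite n and the 3′ base opposite n−1.

**Cause.** With flanking primers, read-through alone can resemble several percent repair, so strong and nearly complete inhibition can look alike. The overlapping primer gives roughly five to six cycles of discrimination, lowering that floor to around 2%. Avoid proofreading mixes, which leave about one cycle.

**Procedure.**

1. Confirm the placement, because support for it comes from a single sequence context. Calling the lesion 0, screen primer ends from −1 through +2 on both pure stocks. Choose the largest gap that retains efficient amplification of undamaged DNA.
2. Verify that the complementary strand cannot amplify. If it can, rebuild the substrate with that strand 3′-blocked and lacking the other primer's site, then repeat the treatments.
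3. Use ten cycles descending from 64 to 60 °C, followed by thirty at 60 °C. This can roughly halve the background.
4. Titrate input, starting between 1 attomole and 1 femtomole. Too little risks false positives, and too much amplifies during touchdown.
5. If you need more separation, make the 3′ base a locked nucleic acid and accept slower amplification. Two locked bases can nearly stop the reaction.
6. Compute ΔCt = Ct(test) − Ct(reference), using a lesion-free reference on the same molecule. Subtract the ΔCt of an undamaged control processed in parallel, and calculate f = 2^(−ΔΔCt). Correct to (f − b)/(1 − b), with b measured on untreated damaged stock.
7. Check that known mixtures resolve the low repair levels involved and that NTH1 knockdown reduces the signal.

**Decision.** Rank compounds by corrected repair relative to vehicle within the same passage, since passages can differ by several cycles. Treat compounds indistinguishable from background as tied. The ranking applies to recovered synthetic DNA and may not hold in chromatin.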